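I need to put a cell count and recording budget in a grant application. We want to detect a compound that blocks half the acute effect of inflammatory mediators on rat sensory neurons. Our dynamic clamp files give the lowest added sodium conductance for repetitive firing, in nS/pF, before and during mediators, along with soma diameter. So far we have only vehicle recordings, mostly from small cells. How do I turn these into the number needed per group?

Budget for neurons above 30 µm, and base the calculation on those alone. Small cells already lie near repetitive firing, and a shift one quarter as large requires sixteen times as many cells at equal scatter.

Measure thresholds at each condition's own rheobase. Calculate Δ as before minus during, keeping thresholds that reach zero and avoiding logs. For 80% power at the 5% level, use n = 16 × (SD/(0.5 × mean Δ))², where SD describes Δ. Expect roughly 15–25 cells per group, plus losses. Evidence is sparse, so confirm this by adding larger cells to your pilot.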